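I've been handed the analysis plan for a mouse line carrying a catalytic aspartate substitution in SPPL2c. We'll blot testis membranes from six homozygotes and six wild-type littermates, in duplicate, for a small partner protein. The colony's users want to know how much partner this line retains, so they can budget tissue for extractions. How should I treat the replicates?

A single substitution followed by an abundance measurement makes me pause. One residue can support several functions, and the best-known one tends to be blamed for everything that follows its loss. These aspartates help bind and protect an uncleaved partner as well as catalysing cleavage, so a drop could be wrongly attributed to absent proteolysis.

Protection may well be lost in these mice. To mislead us, though, it needs a claim about mechanism, and nobody is making one. The users need the amount of partner in this very line, and a shortage calls for the same extra tissue however it arises.

I'll keep the two groups, normalize to total protein and average the duplicates, counting each mouse once. Then I'll report the mutant-to-wild-type ratio with its confidence interval.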